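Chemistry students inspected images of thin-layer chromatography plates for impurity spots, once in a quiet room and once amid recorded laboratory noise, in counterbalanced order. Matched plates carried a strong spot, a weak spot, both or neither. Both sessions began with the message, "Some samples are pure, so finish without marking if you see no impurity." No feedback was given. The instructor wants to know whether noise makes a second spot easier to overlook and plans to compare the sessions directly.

**1. When can instructions distort such a comparison, and do they here?**

Distortion arises when searchers without feedback are guaranteed a target. Refusing to quit before a first find improves their single-target scores but leaves pairs much the same, exaggerating the measured deficit. In both of these sessions, however, students knew that samples could be pure and that they could finish without marking. There was no guarantee, so the planned comparison can proceed.

**2. How is the comparison made?**

Within each session, compute each student's subsequent search miss score as P(strong spot found alone) × P(weak spot found alone) − P(both found on two-spot plates). Subtract the quiet score from the noisy score, then estimate the mean paired difference and its confidence interval.

**3. Suppose lone spots are found equally well in both sessions, but fewer pairs are completed in noise. What follows?**

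The straightforward conclusion holds: noise worsened detection of a further spot in this task. The baseline stayed put and two-spot performance fell. The instructor should present both components along with the opening message.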